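A microbiome researcher would naturally assume that finding most of a pathway's genes means finding the pathway. I've just read that in short bowel syndrome, several bile acid conversion genes appear even when the products are nearly absent, probably supplied as similar genes by other bacteria. My takeaway is that a signature can lose its exclusivity in a disturbed system.

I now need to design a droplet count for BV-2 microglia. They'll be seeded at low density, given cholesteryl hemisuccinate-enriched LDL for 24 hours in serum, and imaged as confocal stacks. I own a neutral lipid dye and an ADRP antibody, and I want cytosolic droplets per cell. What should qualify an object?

My signature would be dye plus ADRP, and my disturbance is a cargo that may stall lysosomes. If trapped lipid satisfies both criteria, their agreement is as empty as that of the genes, and my count will run high.

RAW264.7 macrophages on this cargo can show handsome ADRP rings around lipid that otherwise looks endolysosomal. The reason is unknown, labs disagree, and I can only suspect it in microglia. So I'll check the ringed objects for LAMP-2, using intensity profiles through single slices and a threshold that leaves acetylated LDL control droplets negative. An object qualifies if it has ADRP without a LAMP-2 ring. I'll record double-positive and unresolved objects separately.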